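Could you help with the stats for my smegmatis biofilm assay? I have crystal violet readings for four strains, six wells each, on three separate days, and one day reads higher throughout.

Treat day as a block, which handles the high day without discarding it. Your n is three, because the six wells are technical replicates.

- Subtract each plate's blank and average the six wells, giving 12 values.
- Log-transform those, since day effects in staining are usually proportional.
- Fit a two-way ANOVA with strain and day, without interaction. In R, use aov(log(od) ~ strain + day), with both as factors.
- Follow with Dunnett's test against wild type, or Tukey's for all pairs, and report fold changes with 95% confidence intervals.

Plot the daily means coloured by day to show whether the strain ranking holds. Also check that the high day stayed within your reader's linear range, as saturation would shrink the differences.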